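When different things give the same reading, we usually see the one we came looking for. In edited malaria parasites, a blot band at the expected size seems to show your tagged protein. But leftover Cas9, the editing enzyme, can bear the same tag and produce a matching band, probably by breaking down.

In plants, a correctly sized PCR product seems to show that a gene has been replaced. Yet the introduced DNA can assemble that same junction and land somewhere else. The mechanisms differ, but in both cases a real signal has two possible sources.

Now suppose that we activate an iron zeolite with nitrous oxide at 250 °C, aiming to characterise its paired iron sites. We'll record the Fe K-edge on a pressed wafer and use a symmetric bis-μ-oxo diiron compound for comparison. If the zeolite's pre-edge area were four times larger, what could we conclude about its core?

Again we're asking one reading to name its source. The area is our band, and terminal Fe=O is what we hope it means. What corresponds to the stray Cas9 or misplaced DNA? A closed core with short bridge bonds on one side. In an enzyme model, that distortion alone can supply a fourfold gain. We should suspect that a zeolite could do likewise, or we may announce terminal oxos that aren't there.

So conclude only that some iron is far from centrosymmetric. To go further, calculate open and both kinds of closed core in this framework, since enzyme ranges may not transfer. Measure the Fe–Fe separation by EXAFS and compare the irons by Mössbauer spectroscopy. A short separation with very unlike irons would support a distorted closed core. A long one with similar irons would support an open core.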